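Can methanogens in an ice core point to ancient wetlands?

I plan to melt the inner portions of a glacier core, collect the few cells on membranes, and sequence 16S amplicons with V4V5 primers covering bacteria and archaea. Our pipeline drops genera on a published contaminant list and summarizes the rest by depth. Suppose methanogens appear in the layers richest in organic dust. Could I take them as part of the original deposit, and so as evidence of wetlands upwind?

Sequence a few extraction blanks and no-template reactions alongside the ice, using the same reagent lots and the same V4V5 primers. Submit them even if the gel shows no band.

Methanogens appear in blanks in deep subsurface surveys. Whether they would distort an ice record is less clear, but you also have very little DNA, and your wetlands would depend entirely on those reads. The pipeline cannot vouch for them, since a genus missing from its list is kept regardless of its source. A plausible match to dusty layers does not establish the source either.

Before dropping anything, tabulate each exact archaeal variant and its counts in every layer and control. Include field blanks. Taking frozen DNA-free water through cutting, melting and filtration may also help.

A variant that recurs in the ice and is missing from both laboratory and field controls probably belongs to the ice. If blanks contain comparable amounts, or suitable controls are lacking, report its origin as unresolved and leave it out of the wetland reconstruction.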